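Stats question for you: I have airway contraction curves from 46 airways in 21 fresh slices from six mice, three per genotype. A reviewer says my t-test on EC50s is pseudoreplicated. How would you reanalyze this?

The reviewer is right: genotype belongs to the mouse, so your sample size is three per group. I'd reanalyze with one summary value per mouse, which is simple and easy to defend.

1. Fit each airway's concentration-response curve and extract log EC50 and maximum contraction. Use logs because EC50s are usually skewed.
2. Apply the same fit criteria to both genotypes. Report nonresponders and curves without a plateau, since dropping them silently could hide a genotype effect. Keep nonresponders in the analysis of contraction size.
3. Average log EC50 within each slice, then across slices within each mouse, giving six values.
4. Compare these with an unpaired, two-sided t-test, which has four degrees of freedom assuming equal variances. Back-transform the difference and its 95% confidence interval to give an EC50 ratio. Compare maximum contraction on its original scale.
5. Plot the airways as small points colored by mouse, with the six mouse means overlaid.

A mixed model is a good alternative if airway counts are very uneven or you want to adjust for airway size. In R, with lmerTest loaded, use lmer(logEC50 ~ genotype + (1 | mouse/slice), data = d), with unique mouse IDs and Kenward-Roger degrees of freedom. Expect roughly four for genotype, and check the nesting if you get around 40. Prism's nested t-test is similar but handles only airways within mice. Avoid Mann-Whitney, because with three per group its two-sided p-value cannot fall below 0.1.

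If significance disappears, report the effect and interval as inconclusive. If the claim is central, you'll need another cohort sized from the between-mouse variation, as more airways from each animal add little.

Your response could read: "We agree and have reanalyzed the data with the mouse as the experimental unit (three per genotype, comprising 46 airways from 21 slices). We now report the EC50 ratio with its 95% confidence interval and show individual airways and mouse means."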